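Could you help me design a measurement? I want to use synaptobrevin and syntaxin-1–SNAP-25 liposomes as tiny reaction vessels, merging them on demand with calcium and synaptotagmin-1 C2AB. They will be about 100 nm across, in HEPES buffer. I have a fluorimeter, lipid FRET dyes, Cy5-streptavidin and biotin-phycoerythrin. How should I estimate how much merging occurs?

You will have to decide which partner gets which reporter. Such decisions look immaterial, but once made they are copied into every repeat, so their influence never reaches the error bars. In brain imaging, the neural network layer that best matches an auditory region can hold across listeners yet change with the scoring metric.

Your equivalent of the metric is the labelling direction. Putting the dyes and Cy5-streptavidin on the synaptobrevin side could make your vessels look efficient, while the reverse could make you abandon them. Why they differ remains unproven.

Under C2AB stimulation this dependence affects both lipid and content mixing, so build both versions. Give one population the dyes and Cy5-streptavidin and its partner biotin-phycoerythrin, then make a reversed pair. Start at 1:600 protein to lipid and 0.25 mM lipid per population, verify matching sizes and protein incorporation, and add 5 µM external unlabelled streptavidin. Compare the pairs across independent preparations, and quote a yield only if they agree and you have calibrated the signals.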